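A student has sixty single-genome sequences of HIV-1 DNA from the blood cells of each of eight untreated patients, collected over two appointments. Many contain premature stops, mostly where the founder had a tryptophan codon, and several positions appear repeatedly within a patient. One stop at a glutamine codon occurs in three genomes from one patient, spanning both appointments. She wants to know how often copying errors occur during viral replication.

**What should she examine before calculating anything?**

She should look for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. This host editing is common in cellular HIV-1 DNA and can swamp copying errors. If she finds it, she should remove its target sites from both the stop count and the opportunity count, and give them their own rate.

**Do matching stops at edited sites represent one mutation?**

They often do not, because editing hits the same targets independently even in small samples. If a few percent of targets are edited, merging matches at her depth could discard about half the real events. She should merge them only given evidence of common descent, such as shared linked mutations outside hotspots.

**How should she handle the glutamine stop?**

It counts once. Ordinary errors almost never coincide among sixty genomes, whereas defective genomes can persist and be copied. She should pool appointments, count distinct unedited stops within each patient, and sum them to obtain N. Then μ = 3N/T, where T totals the remaining stop-creating substitutions possible across all genomes. This probably still overestimates the rate, since stops seen once may also be old.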